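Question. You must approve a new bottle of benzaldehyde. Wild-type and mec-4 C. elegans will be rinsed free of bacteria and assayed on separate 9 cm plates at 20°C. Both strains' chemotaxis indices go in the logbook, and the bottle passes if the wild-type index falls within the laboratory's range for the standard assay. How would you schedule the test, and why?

Model answer. Leftover food could distract the worms, but rinsing removes it. More interesting is that an impaired strain shares a timetable with a healthy one, so lateness could pass for inability. Vaccine screens in mice can likewise discard a useful tumor antigen whose T cell response takes extra weeks.

Washed mec-4 worms clump for about 15 minutes while the odor spreads, probably lowering their index. Comparing strains would therefore require letting both disperse before adding odorant.

However, that error matters only if the delayed strain informs the decision, and this bottle is judged on wild type alone. Clumps on other plates cannot change the verdict. Use the standard schedule: present odorant at plating, score after an hour, and compare wild type with its reference range.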